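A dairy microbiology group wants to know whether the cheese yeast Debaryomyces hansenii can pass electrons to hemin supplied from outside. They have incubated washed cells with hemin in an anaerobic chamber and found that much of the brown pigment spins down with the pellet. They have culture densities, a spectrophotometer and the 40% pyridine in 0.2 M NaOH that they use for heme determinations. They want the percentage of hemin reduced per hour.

The procedure follows from how the signal arises. In alkaline pyridine, ferrous heme absorbs at 557 nm regardless of when it was reduced:

Ferrous heme measured = amount formed during incubation + amount formed during processing − amount reoxidized.

We want only the first term. Putting 40% pyridine on yeast makes the second grow with time, probably because damaged membranes release reductants. No established correction exists, so we must prevent it. Discarding the cells unextracted would lose the bound heme, but 10–20% pyridine recovers it with fairly stable signals, even in NaOH. **The cells should therefore meet only dilute pyridine, briefly, and be gone before more is added.** Beads and sonication would defeat that purpose.

To minimize the third term, work anaerobically with fresh, deoxygenated reagents and omit ferricyanide. These requirements give the steps:

1. Incubate 5–10 OD600 units of washed cells with 5 µM hemin in 500 µL phosphate-buffered saline (PBS). Pellet them and discard the liquid.
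2. Resuspend in 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes, then immediately centrifuge at full speed.
3. Combine 500 µL supernatant, 125 µL PBS and 375 µL of the 40% reagent. This puts 50 + 150 µL pyridine in 1 mL, or 20%.
4. Seal 900 µL in a cuvette inside the chamber. Scan 500–600 nm four times within 15 minutes. Rising readings suggest leakage, and falling ones suggest oxygen.
5. Add 10 µL of 0.5 M dithionite in 0.5 M NaOH and rescan.

Dithionite reduces all the heme, so blanked, baseline-corrected spectra give:

Percent reduced = 100 × A557 before / A557 after.

Because some heme appears reduced even at time zero, report the slope over several hours.

The pyridine choice has limited support. For this species, try 10%, 20% and 40%, keeping the lowest that gives steady readings and adequate recovery after dithionite. Even steady readings cannot exclude rapid reduction during extraction.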